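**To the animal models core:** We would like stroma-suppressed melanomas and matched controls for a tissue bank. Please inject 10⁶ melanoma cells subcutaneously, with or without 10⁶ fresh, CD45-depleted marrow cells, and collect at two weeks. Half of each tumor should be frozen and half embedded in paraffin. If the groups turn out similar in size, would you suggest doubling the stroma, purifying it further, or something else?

**Reply:** Both of your fallbacks assume that a poor response means too little active material. With living cells that assumption can fail, because some effects are strongest at modest doses and get lost as more cells go in.

Your starting mixture may already contain too much stroma. Doubling it could fill your bank with tumors labelled as suppressed that aren't, and further purification could cost weeks unnecessarily. In this model, one stromal cell for every ten tumor cells can give clear suppression, whereas one for one gives only a little and two for one gives none. The mechanism is unresolved, and not every lab finds the same thing, so we would verify it before banking.

Our first move would be a tenfold cut, to 10⁵ stromal cells, with the same simple depletion and the same 10⁶ melanoma cells. Better still, let us include that dose in a pilot now, beside your requested mixture and a stroma-free group, at about twelve mice each. We would compare weights at two weeks, and bank from an independent repeat of whichever dose suppresses.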